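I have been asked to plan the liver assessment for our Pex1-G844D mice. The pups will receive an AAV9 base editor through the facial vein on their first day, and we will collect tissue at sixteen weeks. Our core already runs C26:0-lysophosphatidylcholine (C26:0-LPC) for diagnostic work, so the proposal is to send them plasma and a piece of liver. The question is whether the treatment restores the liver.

That assay alone would give me the wrong answer. In mice treated this way, C26:0-LPC stays at untreated levels through about four months, while total liver C26:0, fat staining and gene expression come back close to normal. Sending tissue does not get around this, because the LPC stays high there too. The total includes every free and esterified form of the fatty acid, so it can drop while one form holds steady. Nobody knows why this one does.

I will therefore divide each liver three ways. One piece goes for sequencing, to give the fraction of corrected alleles. One goes for histology with a fat stain. The third goes for total C26:0 and phytanic acid, with C26:0-LPC alongside. I need wild types and vehicle-injected mutants of the same age, eating the same chow. Plasma total C26:0 is no shortcut, since it drops only a little.

I will report the LPC values, but my verdict will rest on editing, histology and the two responsive lipids.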